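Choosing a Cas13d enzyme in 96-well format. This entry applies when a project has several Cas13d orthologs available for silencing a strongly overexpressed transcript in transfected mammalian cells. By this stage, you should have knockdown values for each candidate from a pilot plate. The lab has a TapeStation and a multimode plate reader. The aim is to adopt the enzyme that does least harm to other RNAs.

The customary check is rRNA fragmentation, but it can rank orthologs backwards. DjCas13d can leave rRNA whole while disturbing hundreds of genes, whereas the cleaner hfCas13d sometimes fragments it.

1. Eliminate nothing on TapeStation traces, because you could discard your best enzyme.
2. Coexpress untargeted mCherry, because its loss better reflects transcriptome damage.
3. Read triplicate wells at 48 hours. Divide background-subtracted targeting-guide fluorescence by each enzyme's own non-targeting value, which cancels baseline brightness.
4. Choose the ratio nearest one at comparable knockdown, since an inactive enzyme also looks harmless.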